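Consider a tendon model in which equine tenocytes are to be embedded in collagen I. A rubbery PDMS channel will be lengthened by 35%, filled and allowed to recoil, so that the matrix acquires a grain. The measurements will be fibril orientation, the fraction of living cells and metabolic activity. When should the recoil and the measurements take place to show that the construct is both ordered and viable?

The obvious approach is to set the gel, release it and stain that day, but this buckles the fibrils and cannot reveal delayed death.

Recoil creates order by rotating short fibrils. It must therefore follow their appearance and precede setting, which puts it near five minutes at room temperature. Confirm this with labelled collagen: no fibrils just before recoil means too soon, and long buckled ones after setting mean too late. Follow recoil with 30 minutes at 37 °C, then medium.

Next, cells can stain live and still die later. Embryonic hippocampal neurons do so after a 30-minute room-temperature hold at 50% stretch, with most appearing viable at two hours and few remaining on day 3. Whether tenocytes at 35% behave similarly is unknown, so their survival needs its own late check.

Last, the waiting itself may be what injures cells, so the baseline should be an unstretched gel held for just five minutes.

Hence, allow recoil at about five minutes, and compare live fraction and metabolism with that baseline on day 3.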